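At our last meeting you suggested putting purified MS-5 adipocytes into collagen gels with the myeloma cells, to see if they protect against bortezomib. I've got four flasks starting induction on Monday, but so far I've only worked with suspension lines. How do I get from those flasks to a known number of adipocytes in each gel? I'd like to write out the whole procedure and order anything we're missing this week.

Cultured adipocytes may float or pellet, so use one flask first to check yield and where your MS-5 adipocytes go. Once they are lipid-filled, rinse with PBS, trypsinize for 5 minutes at 37°C, add serum-containing medium and spin at 150 g for 5 minutes. Examine both surface and pellet before discarding either. If adipocytes float, collect the top layer and refloat once. If they pellet, try 5–8% iodixanol or gentle microfluidic size sorting, since conventional sorters lose many large adipocytes.

Count large, droplet-filled, BODIPY-positive cells with Hoechst-stained nuclei, since immature cells also stain and free droplets mimic cells. Start with 20,000 adipocytes and 20,000 myeloma cells per 100 µL of cold, neutralized 2 mg/mL collagen, remixing between gels. Set promptly at 37°C for 30 minutes, then add medium. Include myeloma-only gels.

Order trypsin, collagen I, 10× PBS, NaOH, iodixanol, both dyes and wide-bore tips, and ask now about access to size sorting.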